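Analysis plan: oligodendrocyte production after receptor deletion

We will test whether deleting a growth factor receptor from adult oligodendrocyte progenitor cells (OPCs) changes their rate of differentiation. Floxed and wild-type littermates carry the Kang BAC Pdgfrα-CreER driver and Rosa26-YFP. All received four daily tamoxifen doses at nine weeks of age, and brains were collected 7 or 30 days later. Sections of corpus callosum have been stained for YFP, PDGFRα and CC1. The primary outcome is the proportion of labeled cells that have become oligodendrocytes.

Fate counts are meaningful only if the driver and reporter together label the intended lineage. The Kang driver becomes a concern when paired with Tau-mGFP, where it can give widespread, seemingly nonspecific fluorescence at both of our time points, even after one tamoxifen dose. That pairing would call for tracing with the weaker Rivers Pdgfrα-CreERT2 line and confirming with EdU in Kang mice lacking Tau-mGFP. Our animals carry Rosa26-YFP, with which the Kang driver is specific for OPCs, so we will use the standard analysis.

1. An observer blind to genotype will count cells in anatomically matched fields.
2. At day 7, we will calculate the fraction of PDGFRα-positive cells expressing YFP. We expect roughly nine in ten and will check that the genotypes are similar.
3. At each time point, we will divide the number of cells positive for both YFP and CC1 by the total number of YFP-positive cells.
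4. We will compare this proportion between genotypes, treating each mouse as one replicate.

No change of driver or additional cross is needed.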